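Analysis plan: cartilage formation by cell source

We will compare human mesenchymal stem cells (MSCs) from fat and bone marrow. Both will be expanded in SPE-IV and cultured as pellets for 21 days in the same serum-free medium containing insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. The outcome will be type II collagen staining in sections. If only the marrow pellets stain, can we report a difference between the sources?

Both groups remain in pellets throughout induction, and that settles the interpretation. Under these conditions, SPE-IV-expanded marrow MSCs are known to differentiate toward cartilage, whereas their fat-derived counterparts do not.

A negative result would need different handling in agarose. There, the serum-free ITS medium that serves marrow pellets fails to keep the same marrow cells alive, despite the apparent survival of chondrocytes. Such cultures require 5% SPE-IV starting at embedding, which preserves good viability at day 10 and leaves the cells able to differentiate. Our design puts no cells in a gel, so it calls for neither the supplement nor an extra control arm.

We will stain sections from both sources together, image them with identical settings, and summarize type II collagen staining by donor and source. The report will name the expansion medium, induction medium and pellet format. If staining is confined to marrow pellets, we will conclude that the sources differ in cartilage differentiation under these culture conditions.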